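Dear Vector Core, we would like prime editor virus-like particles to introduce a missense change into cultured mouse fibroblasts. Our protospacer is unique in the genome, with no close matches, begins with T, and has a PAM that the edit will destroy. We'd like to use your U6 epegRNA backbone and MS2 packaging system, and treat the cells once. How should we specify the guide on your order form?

Thanks for the details. Clients generally worry most about off-target editing, but the lack of close matches makes that a low priority here.

The decision to take care over is one where ease of production and performance pull in different directions. Padding a molecule so that it is made more readily is often harmless while it is being made continuously. Once it is shipped as a finished product in limited quantity, nothing offsets any activity the padding takes away.

Because U6 favours a starting G, most people would put one before your T. The resulting overhang probably interferes with loading the epegRNA, which tends to be in short supply in these particles anyway. You could receive a batch with an excellent capsid titre and disappointing activity. At some targets the extra base costs around three- to fivefold in editing, though we can't predict the figure for yours.

Please enter exactly the 20 nucleotides immediately upstream of the PAM, keeping the T. On a second line, enter G followed by positions 2–20. If you paste from design software, count the bases, and we'll check that our backbone and overhangs add none. We suggest a small parallel preparation of each, with the 21-mer for reference. Test them in replicate across matched particle doses, sequence after about three days, and order the full batch of whichever gives the most correct, indel-free editing below saturation.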